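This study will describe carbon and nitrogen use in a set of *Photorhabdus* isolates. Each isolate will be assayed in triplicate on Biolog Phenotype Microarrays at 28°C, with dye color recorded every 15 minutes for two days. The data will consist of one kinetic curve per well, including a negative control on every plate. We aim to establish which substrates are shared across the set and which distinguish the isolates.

Valid comparisons depend chiefly on replacing the standard inoculating fluid. IF-0a reportedly inhibits growth and respiration in this genus, and background subtraction cannot recover a signal that never developed.

All analyzed plates will therefore use ammonium-free M9 (12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂, pH 6.8) with 1× Dye Mix A. Carbon plates will receive 0.05% w/v Casamino Acids, because inorganic nitrogen does not support the strains tested to date. Nitrogen plates will receive 20 mM D-mannose as their only supplement. Inocula will be set to 85% transmittance and then diluted a hundredfold.

Because support for this recipe is narrow, each isolate will first be checked in both fluids, with both supplements present and dye and cell density matched. A weaker response in IF-0a will be attributed to the fluid.

A substrate will count as supporting respiration when its replicate curves consistently exceed their own plate's negative control. Glutamate will serve to check the nitrogen mix, and a blank ammonium well will not disqualify a plate.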